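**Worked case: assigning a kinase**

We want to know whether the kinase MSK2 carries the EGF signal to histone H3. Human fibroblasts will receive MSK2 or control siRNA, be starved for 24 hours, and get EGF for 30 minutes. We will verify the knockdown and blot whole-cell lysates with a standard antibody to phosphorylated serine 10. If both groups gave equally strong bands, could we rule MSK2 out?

The inference treats binding as a census of the product. Yet any fraction whose recognition site is blocked drops out of that census. Microscopists meet this in biofilms, where DNA fibres shield the RNA attached to them, so that probes report almost none.

The uncounted fraction here is H3 dimethylated at lysine 9, which many H3S10ph antibodies cannot recognise. If MSK2 acts on that fraction, both lanes would show only the unchanging remainder, and we would dismiss the right kinase.

Equal bands would therefore settle nothing, because the EGF-induced phosphate in starved fibroblasts can appear on just those tails. Evidence from different laboratories is mixed, so test it directly. Add vehicle controls for both siRNAs, and probe parallel blots for conventional H3S10ph and H3K9me2S10ph, using a dual-mark antibody that binds only the doubly modified peptide on a dot blot. Normalise each to actin. If MSK2 is responsible, the dual mark should rise with EGF in control cells and fail to rise after knockdown.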